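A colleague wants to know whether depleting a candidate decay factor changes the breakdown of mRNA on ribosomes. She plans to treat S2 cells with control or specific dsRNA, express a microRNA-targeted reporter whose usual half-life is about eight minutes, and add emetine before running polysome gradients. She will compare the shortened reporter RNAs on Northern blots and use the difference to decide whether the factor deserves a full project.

Harvesting after emetine alone is routine, but it can leave ribosome-bound fragments barely visible. Two nearly empty blots could persuade her to drop a factor that matters.

She should first get a clear signal in control cells. Ten minutes of 5 µg/mL actinomycin D, roughly a half-life, should precede ten minutes of 100 µg/mL emetine. Separate 5′ and 3′ coding-region probes will identify species lacking their 5′ ends, and a mutated-site reporter should yield far fewer.

Is success guaranteed? No. This schedule makes fragments prominent for one S2 reporter, and it hasn't been shown to beat other timings. If hers stay invisible, she should vary the interval or try a ligation assay.

Once they are visible, she can compare fragment-to-full-length ratios from identically treated control and depleted cells on one blot. Those ratios describe drug-treated cells, with an undetermined contribution from the emetine incubation, and should not be presented as steady-state levels. I recommend adding the shutoff and judging the factor only once the control fragments are clear.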